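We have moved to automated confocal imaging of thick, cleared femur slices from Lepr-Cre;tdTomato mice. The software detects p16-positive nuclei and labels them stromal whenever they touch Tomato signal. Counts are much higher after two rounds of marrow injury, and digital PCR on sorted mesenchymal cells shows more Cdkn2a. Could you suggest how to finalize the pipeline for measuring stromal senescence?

Add perilipin and LepR channels before running the batch. Repeated injury turns stroma into adipocytes that retain Tomato and may carry most of the p16, and your rule calls them all stromal. Digital PCR cannot validate it, because sorting loses most mature adipocytes.

Have the software assign each reporter cell's nucleus to an adipocyte, perilipin-negative LepR-positive stroma, or neither, and verify ownership by eye in three dimensions. Export cell density and the p16-positive fraction for each class and mouse. Your claim requires at least that the stromal fraction exceed its control value.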